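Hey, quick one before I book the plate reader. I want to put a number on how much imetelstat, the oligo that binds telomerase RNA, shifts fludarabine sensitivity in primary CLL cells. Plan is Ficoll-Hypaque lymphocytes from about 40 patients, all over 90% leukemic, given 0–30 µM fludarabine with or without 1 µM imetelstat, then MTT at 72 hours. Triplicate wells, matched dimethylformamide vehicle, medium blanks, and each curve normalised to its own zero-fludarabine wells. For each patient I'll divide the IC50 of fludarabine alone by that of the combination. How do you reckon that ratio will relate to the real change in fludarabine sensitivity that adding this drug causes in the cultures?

Following the drug through to the absorbance, fludarabine enters the cells, is phosphorylated and kills these largely non-dividing lymphocytes, and the survivors reduce MTT. With over 90% leukemic cells, most of that signal should be theirs, and the small normal fraction is the same in both arms. Your blanks remove the medium's contribution, and the solvent is matched.

One possible distortion is that imetelstat itself changes survival or formazan production per cell. Normalising the combination curve to imetelstat-only wells removes any constant proportional effect. To bias the ratio, it would have to change MTT reduction per surviving cell differently across fludarabine doses, and there is no particular reason to expect much of that. Spontaneous death over 72 hours is normalised in the same way, although samples with control signals barely above blank will give unreliable fits.

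You might also wonder whether a lipid-conjugated oligonucleotide at 1 µM acts independently of its sequence. It could, and that might even account for much of a shift, since three days in resting cells allows essentially no replicative telomere shortening. But you are asking what adding this drug does, and an off-target change in killing is still a real change in sensitivity. You would need a mismatch oligo to attribute the effect to telomerase RNA, but you don't need one to measure its size.

I expect your ratio to track the real shift in these cultures without substantial systematic bias. A value of 2 means that half as much fludarabine gives the same proportional loss of viability, while 1 means no shift. Summarise the paired ratios as a geometric mean, and where a curve never reaches 50% by 30 µM, report a bound, or no ratio if neither curve does. Go ahead and book the reader.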